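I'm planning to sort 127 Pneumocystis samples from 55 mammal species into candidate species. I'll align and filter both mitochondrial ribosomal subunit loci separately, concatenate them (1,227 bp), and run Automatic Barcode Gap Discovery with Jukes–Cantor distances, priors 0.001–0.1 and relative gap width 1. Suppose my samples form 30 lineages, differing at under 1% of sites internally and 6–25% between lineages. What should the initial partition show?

Jukes–Cantor corrects for repeated substitutions in the simplest way, assuming equal base frequencies and rates, which AT-rich mitochondrial ribosomal genes don't really satisfy. The choice of correction would matter if it could blur the boundary between distances within and between lineages. Here it turns 1% into about 1.01%, 6% into about 6.3% and 25% into about 30%. Nearly all the adjustment falls on distant pairs, far from that boundary. A richer model would stretch those further, while uncorrected distances would leave the same empty interval.

Across 1,227 bp, your samples differ at no more than about 12 sites within a lineage and at least about 74 between lineages. That gap is roughly five times as wide as the whole within-lineage range, so it should comfortably satisfy a relative gap width of 1.

The initial partition should therefore show 30 groups, matching your 30 lineages, with any lineage sampled once appearing as its own group. Expect that result to hold over a run of priors, most securely from about 0.01 to a few percent and probably lower too. The smallest priors can split off minor variants, mainly in the recursive partitions, while priors near or above 0.06 reach into the between-lineage distances and can merge groups or return just one. Report the stable plateau of 30 candidate species, together with the range of priors that gives it.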